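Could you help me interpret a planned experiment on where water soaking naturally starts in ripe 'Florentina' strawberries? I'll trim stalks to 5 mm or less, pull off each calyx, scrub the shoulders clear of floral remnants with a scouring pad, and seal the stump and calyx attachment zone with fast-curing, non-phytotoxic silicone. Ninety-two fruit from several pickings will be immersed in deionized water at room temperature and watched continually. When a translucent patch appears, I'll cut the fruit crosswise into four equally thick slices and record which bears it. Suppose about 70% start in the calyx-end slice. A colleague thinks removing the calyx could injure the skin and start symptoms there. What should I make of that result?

I'll go through what each step does to the skin before the fruit reaches the water. Trimming the stalk leaves a wound, and pulling off the calyx may tear tissue at its attachment, as your colleague suggests. Both sites are then covered with silicone, though. Tears would have to extend beyond the seal, or the seal leak, in many fruit to produce 70%, which seems unlikely with careful work. The silicone is non-phytotoxic, the water reaches all exposed skin, and slicing comes after the patch appears.

The scouring pad is where I stop. Besides removing floral remnants, it will scratch through a ripe strawberry's extremely thin cuticle and probably rupture the cells beneath. That cuticle is the main barrier to water entry, and the scrubbed shoulders extend beyond the sealed zone. Deionized water will enter those scratches quickly, bursting cells and flooding the tissue to give just the translucent patches being scored. Every fruit gets this injury, always in the calyx-end slice. Since only the first patch counts, even a small head start could decide the result, and I would expect a large one.

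I also notice that equally thick slices of a conical fruit carry unequal areas of skin, so chance alone could put more than 25% of onsets at the broad end. My rough estimate is 30 to 40%, which changes the baseline but cannot explain 70%.

I would therefore read the result as most likely reflecting abrasion, and it cannot show where water soaking naturally starts. The shoulders may really be susceptible, but this preparation would favour them either way. I'd drop the scrubbing, leave the remnants or rinse them off gently, and compare onset frequencies with each zone's exposed area. A group with the calyx left on would test your colleague's concern, while scrubbing a few fruit near the tip would show whether onset follows the pad.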